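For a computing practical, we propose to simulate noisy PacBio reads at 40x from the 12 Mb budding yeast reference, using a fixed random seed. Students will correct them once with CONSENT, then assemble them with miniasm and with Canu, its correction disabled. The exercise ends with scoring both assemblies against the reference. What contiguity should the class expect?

Review: Uneven data between students won't be a problem, since the fixed seed gives everyone identical reads.

I did pause at the replacement of one program's preparation stage with an outside tool. That does harm when the later stages cannot cope with what the substitute leaves behind. On genomes around 100 Mb, giving Canu CONSENT-corrected reads can cut contiguity more than tenfold, probably because residual errors fail its filters.

Your target, however, is a simulated 12 Mb genome, where this pairing works nearly as well as full Canu. Such a result would mislead if it were used to choose a pipeline for a larger, real genome, but here the small simulation is the whole job.

Go ahead with the single correction. Tell the class to expect an NGA50 of roughly 0.8 Mb from either assembler, about the length of a typical yeast chromosome.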